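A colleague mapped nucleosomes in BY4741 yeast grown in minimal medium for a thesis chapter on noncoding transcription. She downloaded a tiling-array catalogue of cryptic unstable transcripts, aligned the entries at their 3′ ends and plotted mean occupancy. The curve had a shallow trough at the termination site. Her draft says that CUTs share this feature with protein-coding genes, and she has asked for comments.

Averaging the entire catalogue is what most of us would try, but a minority of misclassified stable transcripts could supply that trough. She should first retest each entry with matched, replicated, strand-specific RNA-seq. Using mean coverage per ten million mapped reads, she should require (rrp6Δ + 1)/(wild type + 1) to hold at roughly two or more along the transcript, leaving poorly covered entries undecided. She should then plot confirmed and unconfirmed entries separately beside her original curve. If the trough is concentrated among the unconfirmed, her claim should go.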